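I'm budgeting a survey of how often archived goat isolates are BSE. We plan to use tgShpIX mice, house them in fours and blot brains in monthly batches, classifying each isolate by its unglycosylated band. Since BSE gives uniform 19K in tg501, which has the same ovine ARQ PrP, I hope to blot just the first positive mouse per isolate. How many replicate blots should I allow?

Your replication assumes that a classifier keeps its meaning in a different host. In new surroundings, distinct things often share a marker. The marker pair that indicates mostly conventional helper T cells in blood picks up regulatory-like cells in breast tumours, possibly because those cells are converting.

Your single blot could similarly file BSE under scrapie, because reference goat BSE gives a minority of 21K brains in tgShpIX. Identical PrP doesn't make tg501 a guide, for reasons still unproven. Some scrapie also gives 19K, so your estimate could err either way.

Budget a separate blot for every positive brain, and add ovine VRQ and bovine PrP groups for each homogenate, with both references. Allow follow-up beyond 600 days for slow groups. Calculate efficiency as fraction positive times a score that declines with survival time. Count an isolate as BSE-like when VRQ efficiency is below both others, check it against the blots, and list conflicts separately as inconclusive.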